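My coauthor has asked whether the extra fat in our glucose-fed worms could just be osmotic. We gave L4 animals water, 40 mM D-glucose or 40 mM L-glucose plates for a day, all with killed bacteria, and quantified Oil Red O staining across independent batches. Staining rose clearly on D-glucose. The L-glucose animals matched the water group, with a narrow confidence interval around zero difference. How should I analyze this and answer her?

Declaring this result unresolved and ordering more controls would overlook evidence you already have. L-glucose misleads as an osmotic control when it produces a response itself. That response might come from either osmolarity or properties shared by the two glucoses, and equimolar sorbitol is then needed to distinguish them. Your L-glucose animals received the added solute and stained like the water group, so there is no shared response to explain.

Go ahead with the ordinary comparison. Calculate mean staining for each condition within each batch, and treat batches as your replicates. Report D-glucose minus water, L-glucose minus water and D-glucose minus L-glucose, all with confidence intervals. The last of these directly tests whether the two sugars differ.

If it confirms the difference, tell your coauthor that an equal concentration of L-glucose did not reproduce the increase, which argues against osmolarity. Fat accumulation here probably requires metabolism or stereospecific recognition of D-glucose, although your design cannot say which. You do not need a sorbitol experiment to make that statement.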